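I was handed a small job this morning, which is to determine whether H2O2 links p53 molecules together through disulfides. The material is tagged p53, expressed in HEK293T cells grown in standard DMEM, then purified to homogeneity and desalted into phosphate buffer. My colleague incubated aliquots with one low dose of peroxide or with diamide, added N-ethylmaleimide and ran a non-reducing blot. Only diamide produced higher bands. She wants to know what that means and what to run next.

Does the growth medium matter here? It would if she had dosed living cells. High-glucose culture can conceal peroxide-induced p53 complexes, probably by fueling the cellular systems that reduce them, and in that case I would grow and treat in low glucose. But her oxidant went onto purified protein. The tube has no metabolism, NADPH, thioredoxin or glutathione to reverse anything, so I have no reason to remake the preparation from differently fed cells.

I can read the blot at face value. That dose, over that time, produced no detectable intermolecular disulfides, and the diamide sample tells me the protein can form them.

Next comes an ordinary concentration and time series. I will verify the peroxide stock by absorbance at 240 nm, hold protein concentration, pH and temperature fixed, and include buffer-only and diamide tubes. I will stop the peroxide reactions with catalase and cap the remaining thiols with N-ethylmaleimide before adding SDS. Half of each sample will get DTT. Any heavier species that grows with peroxide and disappears in the reduced half counts as disulfide-linked.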